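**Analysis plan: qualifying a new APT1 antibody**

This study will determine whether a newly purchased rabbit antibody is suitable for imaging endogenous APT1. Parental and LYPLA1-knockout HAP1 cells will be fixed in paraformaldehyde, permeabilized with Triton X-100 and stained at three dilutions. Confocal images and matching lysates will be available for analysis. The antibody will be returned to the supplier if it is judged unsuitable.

**Conditions.** Failure after Triton will not justify rejection, because that preparation can miss endogenous APT1 even with a usable antibody. SDS and heat retrieval reveals mainly mitochondrial staining in HAP1 cells, but results are mixed across laboratories, so both preparations will be tested in both genotypes. For retrieval, fixed and quenched coverslips will receive 5% SDS, 10 mM Tris base and 1 mM EDTA at pH 9.0 for 30 minutes, followed by 95°C for 5 minutes while immersed. All samples will be washed, blocked overnight and co-stained with mouse anti-TOM20.

**Endpoint.** Specific signal is defined as parental staining that is absent from knockout cells at identical settings. Resemblance to the Golgi and plasma membrane pattern will earn no credit, since an mCitrine tag produces that distribution.

**Decisions.** If neither preparation gives specific signal, expression and knockout will be confirmed by blot before the antibody is replaced. Discordant specific patterns will be resolved by fractionation. Otherwise, the antibody will be approved with Triton if Triton succeeds, or with retrieval if only retrieval does.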